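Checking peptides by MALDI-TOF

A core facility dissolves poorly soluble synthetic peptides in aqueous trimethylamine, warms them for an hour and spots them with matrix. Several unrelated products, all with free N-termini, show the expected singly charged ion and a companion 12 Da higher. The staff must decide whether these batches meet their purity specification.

Most people would open a fresh bottle of base and, on seeing the same peaks, blame the synthesis. Yet even new or distilled trimethylamine can carry formaldehyde, which condenses with the N-terminus to form a Schiff base, adding 12.000 Da. Triethylamine and tripropylamine likewise give +26.016 and +40.031 Da. The reaction occurs in solution, so it matters for MALDI just as for electrospray.

Mix n-propylamine into the trimethylamine solution at 7–9 mol% of the trimethylamine. Leave it for 20 minutes at room temperature to trap the aldehyde, and then add peptide. Spot this beside peptide prepared with untreated base and peptide prepared without base. An adduct should appear only with untreated base. Peptide spiked with formaldehyde provides a positive control.

Confirm the shift by accurate mass, and fragment the companion ion. An N-terminal adduct moves the b ions while leaving the y ions unchanged.

The evidence covers few peptides, mostly in molar amine, and adduct formation is reversible, so measure the abundance in your own preparation. Judge purity from material free of the adduct.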